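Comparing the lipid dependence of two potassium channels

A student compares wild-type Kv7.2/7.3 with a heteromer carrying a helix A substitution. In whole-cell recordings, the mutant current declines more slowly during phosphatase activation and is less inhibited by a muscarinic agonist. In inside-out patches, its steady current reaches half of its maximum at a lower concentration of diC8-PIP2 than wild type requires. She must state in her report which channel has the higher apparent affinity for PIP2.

A ranking drawn hastily from depletion alone can come out backward, because a sluggish channel may resist both treatments despite needing extra PIP2. When those are the only data, basal current density and rescue by PIP5K are needed to set the direction.

Here, however, the steady-state patch measurements already show that the mutant opens with less lipid. The conventional interpretation therefore holds, and no rescue experiment is required. The student should assign the mutant the higher apparent affinity, give both half-maximal concentrations with their uncertainties, and present the depletion traces as consistent with them.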